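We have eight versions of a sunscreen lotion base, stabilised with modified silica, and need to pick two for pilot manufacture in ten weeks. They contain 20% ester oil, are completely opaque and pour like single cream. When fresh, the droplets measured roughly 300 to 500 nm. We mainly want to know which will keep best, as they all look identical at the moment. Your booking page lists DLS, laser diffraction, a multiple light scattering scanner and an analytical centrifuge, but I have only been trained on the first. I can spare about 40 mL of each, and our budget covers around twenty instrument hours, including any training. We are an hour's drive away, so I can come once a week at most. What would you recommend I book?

Book the multiple light scattering scanner. It follows opaque lotions undiluted and detects creaming and droplet growth well before you can see them. DLS needs heavy dilution, which can break up the clusters you want to detect, and its average may stay steady while the size distribution broadens.

1. Use about three hours for training and baseline scans. Fill one cell per formulation, usually 20 mL, avoiding bubbles.

2. Ask to leave the cells upright at the facility at 25 °C, since driving would remix them. Scan weekly for seven weeks, allowing about ten hours altogether.

3. Keep 10 mL of each at 40 °C in your own lab, and put 5 mL through three freeze-thaw cycles, watching for free oil and changes in pouring.

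4. Spend four hours, including training, on laser diffraction at the start and end to confirm any growth. Compare whole distributions, since widening or a coarse tail may reveal ageing before the mean does. That leaves three hours spare.

5. Choose by week eight, favouring no free oil and the least change in backscattering at mid-height. Slight creaming that shakes back matters less, so look beyond the software's single stability index.

The analytical centrifuge is better if you cannot leave samples or need an earlier shortlist. It can usually compare all eight in one afternoon using under 2 mL each, but a single run on fresh samples can miss slow ageing and unfairly penalise weak gels that would survive on a shelf. To follow ageing with it, compare diluted fresh and stored samples, as it separates droplets by size and shows broadening well.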